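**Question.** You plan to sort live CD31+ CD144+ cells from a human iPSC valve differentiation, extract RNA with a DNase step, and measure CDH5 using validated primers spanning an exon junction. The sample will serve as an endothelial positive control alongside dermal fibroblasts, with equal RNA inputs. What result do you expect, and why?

**Model answer.** Genomic DNA is the usual worry in such a comparison, but the digestion and junction-spanning primers deal with it.

More interesting is the use of widely shared markers on a culture named for one subtype. Such markers gather related populations, whose properties may then be ascribed to that subtype. Here they collect vascular cells along with endocardial ones. An endocardial profile would therefore require keeping LEPR+ CLDN5− cells and rejecting CLDN5+ cells, with NPR3 unsuitable because it leaves valve cells behind.

That error requires a claim about subtype, though, and this control need only be endothelial. Both populations qualify, and both express CDH5, which encodes CD144 itself. I expect a strong signal from the sorted cells and little or none from fibroblasts, and would use the ordinary two-marker sort.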